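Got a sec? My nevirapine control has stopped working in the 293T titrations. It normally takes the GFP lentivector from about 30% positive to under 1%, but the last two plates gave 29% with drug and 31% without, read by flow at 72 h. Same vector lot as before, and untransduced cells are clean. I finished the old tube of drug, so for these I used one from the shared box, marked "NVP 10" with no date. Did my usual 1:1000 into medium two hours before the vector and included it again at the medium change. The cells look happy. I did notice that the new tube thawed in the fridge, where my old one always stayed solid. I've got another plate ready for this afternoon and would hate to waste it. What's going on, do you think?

My bet is that the shared tube is a 10 µM aqueous working dilution rather than a 10 mM stock. DMSO freezes at about 18 °C, which is why your old tube stayed solid in the fridge, and nevirapine won't dissolve to 10 mM in water. Your 1:1000 would then give just 10 nM, low enough to explain 29% against 31%.

For this afternoon, make a fresh 10 mM stock at 2.66 mg/mL in dry DMSO, or borrow a documented one, and dose as usual. If there's no nevirapine, 100 nM efavirenz or 10 µM AZT will do the same job. If you can't get any of them today, run the titration anyway and repeat the drug control later, since this vector lot has already passed it.

These are the possibilities, likeliest first:

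1. The tube is a working dilution. Ask whoever made it, but even undiluted, 10 µM is only your usual final concentration, so it needs replacing.
2. It is an old DMSO stock that has taken up water. That lowers the freezing point and can bring the drug out of solution. Spin it and look for crystals, though I'd replace it rather than try to rescue it.
3. It is another compound, since NVP also prefixes many Novartis inhibitors. Again, a known stock solves it.

If you have spare wells, run no drug, fresh drug, and the shared tube at 1:1000 and 1:100 in duplicate, with matching DMSO controls. Fresh drug taking you back below 1% confirms the tube was at fault. Partial inhibition at 1:100 would fit dilute nevirapine, as 100 nM is around the half-maximal range. Only if fresh drug also fails would I look at GFP protein or plasmid carryover, by passaging the cells and seeing whether the signal fades over a week.

Freeze the new stock at -20 °C in small aliquots labelled with units, solvent and date.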